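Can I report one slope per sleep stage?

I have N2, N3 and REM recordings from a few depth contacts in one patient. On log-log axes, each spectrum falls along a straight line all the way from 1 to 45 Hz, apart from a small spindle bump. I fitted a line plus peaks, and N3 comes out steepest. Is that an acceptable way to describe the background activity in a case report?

**Best answer:** Yes. Trouble arises when intracranial spectra flatten at low frequencies, as they commonly do. A bend that slides lower in N3 then steepens the fitted line without changing the underlying exponent, and you would compare bend frequencies instead. Your spectra stay straight throughout the range in every stage, so that mechanism is absent.

Keep fitting log10 P(f) = b − χ·log10 f, with the spindle modeled separately and identical settings throughout. Report χ for each contact and stage, show the spectra, and describe N3 as steeper at these sites.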